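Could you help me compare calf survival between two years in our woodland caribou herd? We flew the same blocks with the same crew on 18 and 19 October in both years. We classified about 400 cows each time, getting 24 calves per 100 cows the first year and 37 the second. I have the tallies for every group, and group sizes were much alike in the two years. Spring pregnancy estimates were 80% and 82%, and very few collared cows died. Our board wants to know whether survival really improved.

You can compare these ratios directly. Autumn counts become hard to compare when one is flown later in the season than the other, because the observed ratio can rise even as calves die, possibly as mothers rejoin the groups that crews find. That calls for estimating a date effect and carrying its uncertainty forward. You flew on 18 and 19 October both times, so there is no date gap to adjust for.

1. Calculate each year's ratio as total calves divided by total cows. Averaging the group ratios would give a lone pair as much weight as a large band.

2. Estimate sampling error by resampling whole groups with replacement, within each year, a few thousand times. Animals travelling together are not independent observations, so resampling individuals could misstate your precision.

3. Divide each ratio by that spring's pregnancy proportion. This gives 0.24/0.80 = 0.30 and 0.37/0.82 = 0.45 for survival to mid-October, counting late pregnancy losses as deaths. The calculation assumes negligible cow mortality, which your collars support.

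4. Confirm that barren cows had a fair chance of entering the spring samples. Missing them would inflate the pregnancy proportion and make survival look too low.

5. Resample the spring records alongside the autumn groups, and calculate the second year's survival minus the first year's in every replicate. Take the 2.5th and 97.5th percentiles as the 95% interval for the difference.

6. Report the estimated gain of about 15 percentage points with that interval. If the interval lies above zero, tell the board that the data support better survival to mid-October. If it includes zero, say that the counts are too imprecise to establish a change.

Include the group sizes in your report. Caribou can gather differently from year to year even on the same date, but your records give no sign of that.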